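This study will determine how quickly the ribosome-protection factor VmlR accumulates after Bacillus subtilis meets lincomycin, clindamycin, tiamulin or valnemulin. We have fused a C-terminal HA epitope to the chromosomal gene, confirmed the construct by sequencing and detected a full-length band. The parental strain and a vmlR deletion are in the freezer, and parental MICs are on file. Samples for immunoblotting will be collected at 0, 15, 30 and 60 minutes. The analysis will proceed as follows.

**Strain comparison.** Before any time course, we will measure parent, HA and deletion MICs in parallel on all four drugs. Twofold dilutions will cover the deletion's MIC through twice the parent's. Neither drug in a pair will stand in for the other, because an epitope can weaken protection against just one analogue.

**Calculations.** We will tabulate loss (parent MIC/HA MIC) and retained protection (HA MIC/deletion MIC) by drug. Single-step differences will count only when reproduced.

**Acceptance.** The reporter may fall below the parent but must clearly exceed the deletion throughout. Roughly eightfold protection is our working guide, though it is not a validated threshold. An MIC near the deletion's will prompt redesign.

**Exposure.** Doses based on the filed MICs could arrest the reporter. We will therefore pilot each drug from below 1% to 50% of the HA strain's MIC, selecting doses that induce on blots with little effect on growth curves.

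**Interpretation.** Later mutants will be compared with the HA strain. Conclusions about native dose dependence will require parental transcript measurements.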